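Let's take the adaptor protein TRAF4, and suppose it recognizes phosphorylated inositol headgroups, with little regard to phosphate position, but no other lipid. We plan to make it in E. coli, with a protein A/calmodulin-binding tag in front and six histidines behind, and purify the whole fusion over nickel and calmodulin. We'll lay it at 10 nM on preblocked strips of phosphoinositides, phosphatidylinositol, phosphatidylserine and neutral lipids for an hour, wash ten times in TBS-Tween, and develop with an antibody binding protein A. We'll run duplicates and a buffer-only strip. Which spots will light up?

Imagine that the pattern turned out to be wrong even though the duplicates agreed and the buffer strip was blank. The step to suspect would be leaving the tags on, because the antibody reports the whole fusion, and a buffer-only strip cannot show which part of it bound.

The calmodulin-binding peptide is the most credible culprit, since it is basic and amphipathic and could associate with acidic lipids, including phosphatidylserine. To change your pattern, though, it would have to bind at 10 nM on a blocked membrane and stay through ten washes in saline and detergent. A short peptide's electrostatic attraction is generally too weak for that. TRAF4 trimerization could add avidity, so I wouldn't exclude a faint background, but strong extra spots seem unlikely. Protein A is acidic overall, and six histidines carry little charge at the pH of TBS, so neither adds much concern. Specific headgroup recognition, strengthened by the same trimerization, should dominate.

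I expect all the phosphorylated phosphoinositides on the strip to light up: PI3P, PI4P, PI5P, PI(3,4)P2, PI(3,5)P2, PI(4,5)P2 and PI(3,4,5)P3. Phosphatidylinositol itself, which has no phosphate monoester on its ring, should stay at or near background, as should phosphatidylserine, the neutral lipids and the buffer-only strip. Intensities may vary, partly because the lipids are retained differently during washing, so don't read them as an affinity ranking. A tags-only strip would be a cheap way to document that the binding belongs to TRAF4, and I expect it to be essentially blank.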